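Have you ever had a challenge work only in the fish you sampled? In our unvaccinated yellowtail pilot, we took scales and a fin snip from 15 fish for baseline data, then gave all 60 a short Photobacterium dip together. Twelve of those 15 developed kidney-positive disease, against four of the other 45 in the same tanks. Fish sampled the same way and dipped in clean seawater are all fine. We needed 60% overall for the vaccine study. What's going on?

Your sampling most likely gave the bacteria a way in. Assuming yours is P. damselae subsp. piscicida, it appears to cross intact yellowtail skin and mucus poorly, so short dips give low, erratic mortality and raising the dose alone is unlikely to help. A small wound makes mortality rise with dose. Your 80% against 9% is very unlikely to be chance, and the healthy seawater controls show that sampling alone doesn't cause the disease.

The other candidate is stress from the extra netting, air exposure and any anaesthetic. Check also whether those 15 were simply the first caught, since they may have been smaller or weaker.

I'd run another pilot, with your ethics approval amended, randomising fish to untouched, handling only, or one 1 to 2 mm tail cut under anaesthesia just before dipping. A standard fin snip or fixed patch of scales is an alternative. Use about 20 per treatment across two tanks. Keep the dose, temperature and timing as before, because fish epidermis can cover small wounds within hours. If mainly wounded fish get sick, it's the entry route, and if handled fish match them, it's the handling. Isolates may differ, so add cut groups dipped for two minutes at tenfold steps from 10⁴ to 10⁷ CFU/mL.

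Tag two to three weeks ahead to allow healing, then mix groups equally in each tank, since uninjured fish rarely catch this from tankmates. Freshly cut fish might, so keep wounded, clean-dipped controls both in those tanks and on separate water.

Then apply the mildest procedure that reliably gives 60 to 80% in controls to every fish in the vaccine study, with one operator blind to group. Your 12 of 15 is compatible with a true rate of roughly 50 to 95%, so it needs that repeat. Check also whether your 60% means confirmed disease or mortality.

The drawback is that wounding bypasses the skin barrier and could undersell an immersion or oral vaccine. For those, I'd first try intact fish with a 30 to 60 minute bath at three tenfold doses, though that may still fall short. Injection is the fallback and suits an injected vaccine, whereas cohabitation is unlikely to work. Whichever you choose, take future baseline samples from spare fish that won't be challenged.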